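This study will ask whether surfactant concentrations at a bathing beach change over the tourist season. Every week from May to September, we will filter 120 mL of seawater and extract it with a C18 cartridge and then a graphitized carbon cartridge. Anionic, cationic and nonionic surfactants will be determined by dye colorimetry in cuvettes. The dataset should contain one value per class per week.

The two eluates will remain apart throughout measurement. Pooling would reunite anionics, recovered largely on C18, with cationics, recovered largely on carbon. A severalfold anionic excess can erase the cationic reading, and cationics make nonionics read high with cobalt thiocyanate.

Both extracts will undergo all three assays against their own blanks, because neither sorbent is fully selective. Each weekly value will be the amount in the C18 extract plus the amount in the carbon extract, divided by 120 mL. Evidence from natural waters is limited, so we will spike replicate extracts with cationic standard before interpreting nondetects.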